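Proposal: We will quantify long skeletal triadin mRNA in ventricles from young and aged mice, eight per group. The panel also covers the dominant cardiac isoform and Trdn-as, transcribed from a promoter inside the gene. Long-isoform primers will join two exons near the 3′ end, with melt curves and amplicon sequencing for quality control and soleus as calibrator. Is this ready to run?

Review: The plan lets one shared part stand for a whole molecule, in a tissue unlike the reference. Such tags often turn out to have other owners, which get counted as the target. Immunologists meet this with Ly6G, used to remove neutrophils: in allergic lungs many eosinophils carry it too and can be lost, probably directly, so neutrophils get credit for their work.

Here the other owner is a sense non-coding RNA. In mouse heart the Trdn-as promoter drives it as well, and its unannotated first exon splices onto the distal triadin exons. The amplicons are identical, so both quality checks would pass while the baseline was inflated and any fold rise with age understated.

Please revise before running. The forward primer must lie upstream of the internal promoter. Amplify across splice junctions from the last shared sequence, around exon 8, into skeletal-specific exons 9–10, avoiding the cardiac end. Because this also detects intermediate isoforms, add long-range PCR or a western blot before naming the full-length form.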